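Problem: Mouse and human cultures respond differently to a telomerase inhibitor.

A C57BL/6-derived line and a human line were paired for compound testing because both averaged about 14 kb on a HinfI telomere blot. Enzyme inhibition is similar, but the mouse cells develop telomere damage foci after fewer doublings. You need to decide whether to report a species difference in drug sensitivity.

Action: Correct the starting lengths first. Mouse HinfI fragments include roughly 10 kb of subtelomeric DNA, against a few kilobases in humans, so the mouse cells probably began with much shorter repeats. On one gel, load equal amounts of digested, same-background mouse DNAs spanning long to short telomeres. Regress mean fragment length on total telomeric signal, then subtract the zero-signal intercept from your line's mean. Without such samples, subtract 10 kb and label the result approximate. Give the human line its own correction, and match repeat lengths before attributing sensitivity to species.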